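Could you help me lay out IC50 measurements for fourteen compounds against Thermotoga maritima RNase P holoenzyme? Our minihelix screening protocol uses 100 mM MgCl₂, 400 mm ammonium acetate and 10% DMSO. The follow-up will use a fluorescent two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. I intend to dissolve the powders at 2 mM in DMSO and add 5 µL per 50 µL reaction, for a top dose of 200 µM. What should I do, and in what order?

Leave the powders dry until you have chosen a solvent. Your additions give 10% DMSO. That suits the minihelix assay, where activity holds up to 30%, but the working limit from experience with the mimic in your follow-up buffer is around 2%. You could be titrating compounds against an already suppressed enzyme, and scaling to DMSO-only wells would conceal it.

1. Prepare inhibitor-free mimic reactions in the follow-up buffer with no solvent, 10% DMSO and 10% PEG 200. Use three wells for each, with identical enzyme and substrate concentrations. PEG 200 has been used successfully for dose-response curves with this substrate, but its rates have not been set directly against those in DMSO or solvent-free buffer.

2. Read uncleaved and fully cleaved substrate in all three conditions, because a solvent can change the signal without changing catalysis. Divide each initial slope by the difference between its own two standards to get the fraction cleaved per unit time.

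3. Confirm clear cleavage in the solvent-free wells. If there is none, fix the assay before comparing anything.

4. Compare each solvent's rate with the solvent-free rate. If DMSO preserves it, your original plan stands. A reproducible drop establishes solvent inhibition, though it does not tell you the mechanism.

5. Do not rely on extra magnesium or salt as a repair. DMSO might loosen RNA folding or substrate binding when ions are scarce, but that idea is untested, and the substrate itself could set the limit.

6. If DMSO slows cleavage and PEG 200 does not, check that a little of each compound dissolves at 2 mM in PEG 200 and stays dissolved in buffer. Make the dilution series in PEG 200, so that each 5 µL addition gives 10%.

7. If PEG 200 fails on activity or solubility, titrate DMSO down to a level that preserves the rate. Reaching 200 µM takes a 10 mM stock at 2%, or a 20 mM stock at 1%.

8. Run the curves at one constant solvent level, fit them against matched vehicle wells, and put solvent-free wells on every plate.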